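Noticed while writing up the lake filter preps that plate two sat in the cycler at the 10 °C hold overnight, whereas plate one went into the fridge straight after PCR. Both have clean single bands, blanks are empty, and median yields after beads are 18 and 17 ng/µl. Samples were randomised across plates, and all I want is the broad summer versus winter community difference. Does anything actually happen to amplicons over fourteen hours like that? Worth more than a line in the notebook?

A line in the notebook is enough. Double-stranded PCR products are stable for fourteen hours at 10 °C, and leaving a plate on an overnight hold is routine.

The polymerase has very little activity at that temperature, and without further melting there are no extra rounds of amplification to shift the proportions of your taxa. Proofreading enzymes can slowly nibble at ends, and a poor seal can let wells evaporate, but clean single bands and yields of 18 and 17 ng/µl give you no reason to suspect a meaningful loss.

Randomising the samples also means that any small plate effect would add a little noise without masquerading as a summer versus winter difference. Keep plate number in the metadata, as you would anyway, and colour your ordination by it when the reads come back. There is no need to repeat the PCR or add controls.

Something like “Plate 2 held at 10 °C for about 14 h after PCR; plate 1 refrigerated immediately; bands, blanks and purified yields comparable” covers it, and it needn't go in the paper's methods. Carry on with both plates together, and keep the cleaned products at −20 °C if the next step is more than a week away.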